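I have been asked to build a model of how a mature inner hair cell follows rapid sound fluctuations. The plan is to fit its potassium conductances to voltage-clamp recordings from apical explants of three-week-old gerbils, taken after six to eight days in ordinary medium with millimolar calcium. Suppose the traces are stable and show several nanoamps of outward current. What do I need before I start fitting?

Gerbil cells cultured this way lose their fast BK current by about day 5 while keeping a large, slow outward current. My fit would therefore describe a regressed cell. I need to read the current near −25 mV at 0.7 ms and compare it with acute recordings. I will also look for the immature rectifier I_K1, whose return is less well documented. If we must culture, buffering calcium to about 40 µM retains BK current longer, with equally old untreated cultures as controls. For the mature model, I will fit acute data.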